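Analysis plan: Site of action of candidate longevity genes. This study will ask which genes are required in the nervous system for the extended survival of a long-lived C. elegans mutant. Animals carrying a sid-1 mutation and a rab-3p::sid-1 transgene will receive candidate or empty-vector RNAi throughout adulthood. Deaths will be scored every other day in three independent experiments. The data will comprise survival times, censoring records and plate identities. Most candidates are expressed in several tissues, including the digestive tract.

We will label a hit neuronal only if silencing stays confined to neurons in aged animals, or independent evidence rules out other tissues. Survival comparisons alone cannot locate the effect. Expression from rab-3 can emerge in the intestine near adult day 5 and persist to at least day 10, and rab-3p::sid-1 can permit intestinal RNAi. Gut knockdown could thus cover most of follow-up, and transgene-free controls would give no warning.

After estimating each change in mean lifespan, we will assign tissues from five measurements.

1. The primary measurement will be RNAi silencing of a fluorescent reporter within and outside the nervous system on day 10 and later, relative to empty vector. It directly tests the ages that developmental assays miss.
2. A promoter reporter will be imaged on days 1, 5 and 10, and later where feasible, with attention to the posterior intestine. Nontransgenic animals of each age will define background.
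3. The experimental strain will receive elt-2, bli-3 and unc-112 RNAi to probe intestine, hypodermis and muscle, respectively, alongside RNAi-competent and unrescued animals. This can detect activity too weak to image.
4. Unrescued sid-1 mutants will undergo all assays because residual intestinal silencing is possible. Candidate RNAi must leave their survival unchanged.
5. Each hit will be retested in rde-1 mutants rescued by nhx-2p::rde-1, in the same long-lived background. Comparable shortening will mean that leakage could account for the hit, without excluding neurons. Unchanged survival with verified knockdown will strengthen a neuronal assignment.

We will not subtract a correction for leakage, because its contribution is unmeasured. Intestinal knockdown of some genes can remove around 10 to 20 percent of lifespan, so an effect of that size could be wholly intestinal. Evidence for the leak is limited to a few lines and does not show that it alters survival. Unresolved hits will be reported as required in transgene-expressing cells, potentially including the aging intestine.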